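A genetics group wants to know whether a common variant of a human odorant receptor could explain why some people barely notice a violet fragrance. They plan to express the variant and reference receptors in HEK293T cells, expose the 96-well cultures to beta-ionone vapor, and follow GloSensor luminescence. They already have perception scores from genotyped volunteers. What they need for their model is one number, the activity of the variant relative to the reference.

Write the light from a well holding volume V as

L(t,V) = B(t,V) + a × T(t,V) × C(t,V).

In this simplified model, B is unstimulated light, a is receptor activity, T describes odorant delivery, and C is the capacity of cells and reporter to respond. Subtracting unstimulated wells of the same construct and volume and taking the maximum gives P = a × g(V), where g is the peak of T × C. Therefore

P(variant)/P(reference) = [a(variant)/a(reference)] × [g(V₁)/g(V₂)].

Making V₁ equal V₂ cancels the last factor. Otherwise, a liquid-handling difference enters the model as a genetic effect.

Which common volume is best? Treating C as constant favors the smallest, because delivery should improve. In practice, g(20 µL) is roughly a third of g(50 µL), possibly because drying or substrate removal lowers C. Identical receptors could thus appear threefold different.

Accordingly, fix both volumes at 50 µL, calculate each P, and take their ratio in at least three independent experiments. The shape of g is only sparsely known, so map it for this receptor in 10 µL increments.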